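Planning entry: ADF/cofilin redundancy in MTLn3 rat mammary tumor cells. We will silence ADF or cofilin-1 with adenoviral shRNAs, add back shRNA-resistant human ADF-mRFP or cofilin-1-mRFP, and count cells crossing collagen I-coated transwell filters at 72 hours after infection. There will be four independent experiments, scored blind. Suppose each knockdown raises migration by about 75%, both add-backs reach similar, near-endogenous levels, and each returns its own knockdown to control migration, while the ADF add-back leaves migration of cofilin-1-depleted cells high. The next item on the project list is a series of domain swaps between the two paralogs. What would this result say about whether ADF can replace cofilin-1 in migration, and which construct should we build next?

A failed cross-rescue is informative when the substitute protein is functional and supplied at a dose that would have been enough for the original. To sever actin, ADF molecules must bind close together along a filament, among other actin-binding proteins. In your add-back, each brings a tethered mRFP bigger than itself. That could weaken binding or obstruct a partner while leaving some activity intact.

Would your controls reveal such a partial defect? They need not. The ADF knockdown retains cofilin-1, so modest help from the fusion might restore normal migration. With cofilin-1 depleted, the same fusion may face a task it can no longer manage, although free ADF could. The two self-rescues make off-target silencing unlikely, and similar expression argues against a simple shortage of protein, but neither compares tagged ADF with native ADF. Whether the tag really costs anything here cannot be predicted from its size, so it needs that direct comparison.

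Conclude for now that ADF-mRFP does not substitute for cofilin-1, and that ADF itself still might. Build untagged, shRNA-resistant ADF next and test it in cofilin-1-depleted cells before committing to swaps. Include the fusion in the same experiment, and confirm on a blot that the two reach similar levels.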